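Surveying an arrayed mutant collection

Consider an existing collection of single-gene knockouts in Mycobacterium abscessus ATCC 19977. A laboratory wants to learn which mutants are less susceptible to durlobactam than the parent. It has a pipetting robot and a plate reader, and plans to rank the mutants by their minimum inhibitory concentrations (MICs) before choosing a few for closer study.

Most workers would begin by dispensing the collection into 7H9 broth and reading turbidity after three days. That screen would discard a strongly resistant mutant. Loss of PonA1 shifts the broth MIC by one doubling at most, although it raises the MIC on 7H10 agar at five days more than sixteenfold. A precise reader cannot recover a difference that the cultures do not show. Whether the contrast comes from medium composition, incubation length, or a surface effect on diffusion or physiology is unsettled.

Agar dilution must therefore be the first screen, since using it only to confirm broth hits preserves the omissions. Fill 48-well plates with 7H10 containing a doubling series from 1 to 128 mg/L, and include drug-free wells. Spot 15 µL of each culture at OD600 0.05, with the parent in every batch. After five days at 37 °C, record the lowest concentration without visible growth. The parent should read near 8 mg/L.

Taking fourfold as a practical cutoff, advance every mutant that repeatably reaches it on agar, whatever its rank in broth.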